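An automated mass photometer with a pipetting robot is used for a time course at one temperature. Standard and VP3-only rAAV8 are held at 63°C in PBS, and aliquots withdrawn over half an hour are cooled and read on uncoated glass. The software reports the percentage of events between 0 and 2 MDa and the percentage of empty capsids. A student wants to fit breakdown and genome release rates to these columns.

Question 1. Can the first column be fitted after subtracting a blank or time zero?

It cannot, because many of those events may be artifacts of capsids binding and unbinding. Blanks contain no capsids, and time zero has different adhesion. Heated VP1/VP2-containing particles become sticky and lose this background, while VP3-only particles retain it and seem more fragmented.

Question 2. How can the student find out what the events represent?

She should export signed masses and obtain U = unbinding/(binding + unbinding) from mirrored capsid windows at every time. Background is likely if the spreads within 2 MDa above and below zero both move with U. That explanation is inferred, so she should seek slower species by sedimentation velocity at 230 and 260 nm. A genome-sized peak that nuclease removes is real DNA.

Question 3. Does the second column give an ejection rate?

It does not do so alone, since empty/(empty + full) also climbs when full capsids aggregate or disintegrate faster. She needs verified empty-free starting material or an internal standard, plus paired nuclease digests to reveal tethered genomes.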